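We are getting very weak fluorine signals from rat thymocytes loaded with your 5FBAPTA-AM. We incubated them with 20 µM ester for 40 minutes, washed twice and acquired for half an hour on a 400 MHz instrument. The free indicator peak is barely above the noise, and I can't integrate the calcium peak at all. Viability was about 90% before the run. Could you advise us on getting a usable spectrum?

The likeliest problem is too few cells in the coil, because thymocytes contain very little cytoplasm. Aim for roughly 10 to 20% packed cell volume, ideally in a 10 mm probe. Keep the suspension oxygenated, supplied with glucose and gently mixed, since settling removes cells from the detected region.

Next, improve loading. Dense suspensions exhaust the ester, so load at about 10 million cells per mL and concentrate afterwards. Try 50 µM for 45 to 60 minutes at 37 °C, using fresh stock in dry DMSO. Omit serum, whose esterases cleave the ester outside the cells, and recheck viability.

For acquisition, start with 60° pulses every 0.5 seconds and 30 to 50 Hz line broadening. The calcium peak lies about 5 to 6 ppm downfield and at rest may have only a fifth of the free peak's area. Collect ten-minute blocks for an hour and sum those that agree.

To locate the problem quickly, run 100 µM 5FBAPTA salt in calcium-free buffer. A weak standard points to tuning or settings, while a strong one points to cell number or loading. If only the calcium peak remains undetectable, report an upper limit, then add ionomycin with external calcium to confirm its position. If cells are scarce, fura-2 or indo-1 fluorescence needs far fewer.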